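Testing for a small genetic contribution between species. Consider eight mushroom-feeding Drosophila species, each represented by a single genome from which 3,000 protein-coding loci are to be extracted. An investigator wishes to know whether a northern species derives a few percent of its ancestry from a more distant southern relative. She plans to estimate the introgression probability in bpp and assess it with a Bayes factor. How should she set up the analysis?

The economical choice, which is the donor, the recipient and one relative, conceals an instability. With single Drosophila sequences, decisive support for a weak event can be gained or lost by changing the species sampled or the other gene flow modelled. The cause is unknown, and agreement among triplets or summary tests offers no protection.

She should therefore vary both choices. After randomly setting aside 1,500 loci, she fits the remainder with three, about five and all eight species under constant priors. Each larger set is fitted with and without the clade's other major events, and the lineages involved are always retained.

Bayes factors above 100 indicate support, those of 0.01 or below indicate rejection, and the rest are inconclusive. A unanimous, decisive verdict is confirmed on the reserved loci before being reported, although all the fits could share a bias.

This procedure, which has not been measured against alternatives, detects conflict but does not settle it. She should claim introgression only when support holds throughout, and describe conflicting or inconclusive results as unresolved.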